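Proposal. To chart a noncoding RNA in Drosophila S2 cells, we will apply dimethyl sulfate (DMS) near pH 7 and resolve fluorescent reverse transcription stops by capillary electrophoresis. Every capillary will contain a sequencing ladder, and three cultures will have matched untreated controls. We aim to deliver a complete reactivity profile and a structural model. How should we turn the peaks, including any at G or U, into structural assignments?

Review. Misaligned peaks are the familiar hazard, but the internal ladder covers that. However, a ladder supplies only a letter, and you intend to infer surroundings from it. Wherever natural modifications share a letter with the parent base, their reactivity can be misread as architecture.

A U peak could thus be pseudouridine, making your model more exotic than the data justify. The link comes from human RNA and is inconsistent between laboratories, so in flies it remains a possibility to check.

Restrain the model with A and C alone, but publish reproducible U and G peaks as a separate track. Test reactive uridines with the carbodiimide CMCT, using about 30 micrograms of RNA from untreated cells and a four-hour reversal at pH 10.4 and 37 °C. Peaks exceeding a no-CMCT control indicate probable pseudouridines. Without that test, list the sites as possible pseudouridines, naming local environment as the alternative.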